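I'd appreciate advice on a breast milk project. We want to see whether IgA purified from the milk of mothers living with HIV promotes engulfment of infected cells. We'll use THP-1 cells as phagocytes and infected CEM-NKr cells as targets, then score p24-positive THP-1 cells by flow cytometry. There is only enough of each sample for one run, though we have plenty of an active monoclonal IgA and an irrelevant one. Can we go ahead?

Run a pilot with the monoclonals first. With primary monocytes, CEM-NKr targets can make active antibodies appear inert. That finding isn't consistent across labs or established for THP-1 cells, but you have no milk to spare.

Offer one THP-1 batch infected CEM-NKr cells and infected primary CD4+ T cells separately, each with active, irrelevant or no IgA. If neither responds, check IgA binding and CD89. If you can't pilot, try primary targets first. Otherwise, commit the milk samples to a target on which active IgA clearly beats irrelevant IgA.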